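Anyone enriching DNA by subtractive hybridization would assume that longer annealing gives a better library. Extending the first step does improve enrichment, but it consumes the single strands that must pair in the second, and can leave nothing to amplify.

Similarly, blood vessels grown on chips become tumour-like when fed medium from tumour cells. Larger proportions raise tumour markers further, yet distort the vessels until flow is unreliable, probably through overstimulation. In both cases, maximizing one step spoils the finished product.

**Exercise**

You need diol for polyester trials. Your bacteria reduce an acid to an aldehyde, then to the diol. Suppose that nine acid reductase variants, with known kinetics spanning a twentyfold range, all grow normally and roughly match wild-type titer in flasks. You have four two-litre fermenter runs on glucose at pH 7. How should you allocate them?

**Solution**

Here too, one step can be intensified beyond what later steps tolerate. Reductase activity corresponds to annealing time or medium dose, and diol to the usable library or vessel. The mechanism differs: at fermenter flux, surplus aldehyde probably injures cells. Choosing by speed could therefore overrate every candidate you run.

A much less efficient variant can win in the fermenter while looking ordinary in flasks, although the evidence is thin. Estimate activities from v = kcat × S/(Km + S) at plausible substrate concentrations, and don't penalize leftover acid. Run wild type, the best flask producer, the slowest of the nine, and one filling the largest activity gap.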